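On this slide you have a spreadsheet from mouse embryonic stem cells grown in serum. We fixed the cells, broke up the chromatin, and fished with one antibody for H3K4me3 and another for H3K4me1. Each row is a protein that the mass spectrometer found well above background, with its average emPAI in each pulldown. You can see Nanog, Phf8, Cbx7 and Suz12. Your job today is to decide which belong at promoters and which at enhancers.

You'll want to pick the bigger number, and for many rows that works. But try Suz12. H3K4me1 narrowly wins, so you write "enhancer" for a PRC2 subunit known to bind bivalent promoters. What happened?

Picture everything Suz12 sits on. It stretches for kilobases around a quiet promoter, and most of that stretch has only a little of either mark. The antibodies sample the whole stretch. They know nothing about the promoter label we gave its peak. So you get almost a draw, and PRC2 tends to slip to the enhancer side. Cbx7, from PRC1, might land on the promoter side. Count on the small gap more than its direction.

Would another replicate help? No, you'd be fishing in the same chromatin.

So make your provisional calls, and write H3K4me3 divided by H3K4me1 next to each. Then read the names, and mark every PRC1 and PRC2 subunit unreliable. For those rows, translate "enhancer" as "possibly around repressed promoters". This has been examined in very few conditions, so check whole domains by ChIP-seq in your own cells.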